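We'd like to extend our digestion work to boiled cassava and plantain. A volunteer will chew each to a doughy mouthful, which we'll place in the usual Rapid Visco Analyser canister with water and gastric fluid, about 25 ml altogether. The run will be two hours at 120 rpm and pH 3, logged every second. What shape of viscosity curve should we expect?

That depends on whether the mouthful ever mixes with the fluid. When a doughy mass sits in a slick-walled container, a rotating blade may just take it along for the ride. The probable reason is that the wall offers no purchase, so little force goes into pulling the mass apart.

This happens with chewed cereal foods, and I'd suspect it with yours. You could get a calm, plausible curve that says little about the digest, and wrongly decide that one food is inherently slow to break down. I can't tell you whether the viscosity would read high or low. Stop a trial run after ten minutes or so and see whether the mouthful is sitting on the paddle.

If it is, borrow the cereal remedy. Stay with the standard paddle, and fix three plastic strips, 1 × 1 × 50 mm, vertically around the wall at 120° spacing. These baffles bring the clearance down to about 1 mm, so check that cassava fibres don't jam it. With that arrangement, cereal baselines typically fall for about five minutes and may then climb as components hydrate. Yours may do likewise. Look also for brief spikes, probably pieces catching at the strips, and keep them in the data, because their fading should give you a qualitative history of disintegration.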